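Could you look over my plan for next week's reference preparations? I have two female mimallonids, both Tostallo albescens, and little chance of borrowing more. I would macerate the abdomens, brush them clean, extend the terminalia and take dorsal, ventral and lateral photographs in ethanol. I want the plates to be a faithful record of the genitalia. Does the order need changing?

Your order is fine. It matters when a female carries loose setae in genital pouches, as in Micrallo minutus, where a packed pouch loses most of its load during extension and later photographs understate what it held. Those genitalia are unusual among mimallonids, however. Your species is Tostallo albescens, whose described female has neither those pouches nor lodged setae, so there are no pouch contents for cleaning or extension to remove. Go ahead and macerate, brush and extend both specimens, then take your three views.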